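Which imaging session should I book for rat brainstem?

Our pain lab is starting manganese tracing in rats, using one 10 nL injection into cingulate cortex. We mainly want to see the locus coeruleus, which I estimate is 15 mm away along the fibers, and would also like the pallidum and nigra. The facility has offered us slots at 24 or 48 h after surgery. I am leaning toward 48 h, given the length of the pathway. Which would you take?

Ask for a same-day slot, and run a short pilot before committing to either offer. Image a few rats before injection and at 30 min, 3, 6, 12 and 24 h, adding 48 h if anything is still rising.

At around 5 mm/h, your pathway takes about three hours. After that, brightness depends on whether supply keeps up with clearance. In mice, a nanoliter cortical deposit is nearly exhausted within a day. With a cingulate injection, the locus coeruleus enhances by 6 h and declines by 24 h, whereas the closer pallidum and nigra continue to gain, possibly across striatal synapses. Waiting two days could mean missing your main target.

Register and normalize the pilot images, then plot 100 × (S(t)/S(30 min) − 1), with S the mean intensity of each region. Follow the injection site as well, and look for spillover around the fourth ventricle. Choose each target's session from its own curve, accepting that you may need two. The mouse evidence is thin and a larger brain may shift the timing, which is what the pilot will tell you.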